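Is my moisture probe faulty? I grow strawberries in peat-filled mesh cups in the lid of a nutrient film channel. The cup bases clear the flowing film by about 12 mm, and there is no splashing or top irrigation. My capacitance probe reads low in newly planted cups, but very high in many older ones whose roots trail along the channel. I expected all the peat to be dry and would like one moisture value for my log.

Peat can be connected to a solution without touching it, because the spaces between clinging wet roots carry water upward. Three roots bundled across a 1–2 cm gap can be enough to maintain more than 70% water by volume. Cups whose roots haven't arrived may fall below 30%, so both kinds of reading could be right.

Look through the channel's end with a light, leaving the cups seated so you don't create bundles. Mark each as having no roots in the film, separate roots, or a continuous wet bundle. The high readings should mostly belong to the last group, while separate roots give no safe prediction.

Probe a few cups of each kind, then weigh, oven-dry and reweigh their peat. Compare the readings with 100 × grams lost / cup volume in cubic centimetres. This check matters because probes need calibrating for peat, and those approximate percentages aren't established for strawberries in channels.

Log the number of cups and the moisture for each kind, and repeat as plants establish. A single value would conceal both the dry cups and the soaked ones.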